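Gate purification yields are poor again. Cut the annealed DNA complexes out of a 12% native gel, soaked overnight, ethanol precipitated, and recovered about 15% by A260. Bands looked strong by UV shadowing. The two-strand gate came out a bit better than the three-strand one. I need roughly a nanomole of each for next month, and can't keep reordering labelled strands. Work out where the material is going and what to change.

My best bet is that most of the DNA is still in the gel, with precipitation taking a second cut. Duplexes diffuse slowly out of 12% acrylamide, and larger complexes are slower still, which fits the three-strand gate doing worse. Strong shadowing suggests that plenty reached the band, though it isn't quantitative.

To locate the loss, shadow or image any leftover gel pieces and soak them again. On the next run, use a cheap unlabelled version and measure the input, eluate and redissolved pellet. A poor eluate with DNA still in the gel means extraction, while a good eluate with a poor pellet means precipitation. If both steps look fine, look for material in other bands and titrate the strand ratios. Blank against a soaked piece of empty gel, since leachates absorb in the UV.

For extraction, I'd switch to an 8% gel, cut tightly and electroelute in dialysis tubing with a 3.5 kDa cutoff. About 100 V for one to two hours in cold running buffer is a reasonable start. Keep your usual magnesium present, and reverse the field for 30 seconds at the end to free DNA from the membrane. Alternatively, crush the slice finely, rotate it overnight in three volumes of gate buffer at room temperature, repeat for a few hours, and pool through a spin filter.

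Then replace precipitation with a 3 or 10 kDa centrifugal concentrator, which also avoids drying the complexes. If you must precipitate, use 0.3 M sodium acetate, linear acrylamide carrier and three volumes of ethanol, chill overnight and spin hard for 30 minutes. Save the supernatant.

Recovery of 50% or better is realistic, so budget 2 to 2.5 nmol per gate once the pilot works. Anneal with the unlabelled strands in 20% excess so that the labelled one is used up. Locate bands by dye colour where possible, as shadowing damages DNA, and check the product on a native gel without reannealing.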